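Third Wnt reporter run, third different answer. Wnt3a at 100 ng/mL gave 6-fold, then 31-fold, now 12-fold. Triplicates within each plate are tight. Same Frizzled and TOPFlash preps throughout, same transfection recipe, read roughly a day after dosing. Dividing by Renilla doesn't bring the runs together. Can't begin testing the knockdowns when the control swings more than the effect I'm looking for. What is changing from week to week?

My best bet is the Wnt3a, which readily loses activity through storage, freeze-thawing and adsorption. Use one lot in single-use aliquots with 0.1% BSA at -80 °C, diluted just before dosing.

Next come cell density and serum, so fix the seeding count, passage range and serum lot. Check your raw firefly counts too, since a near-background vehicle signal makes fold induction swing wildly.

To separate these, compare old and fresh Wnt3a at two cell densities, alongside 5 µM CHIR99021. A gap between aliquots implicates the ligand, while both agonists shifting with density implicates the cells.

Some variation will remain, but tight triplicates mean you can start the knockdowns. Express each as a percentage of the same plate's stimulated non-targeting control, across three runs.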